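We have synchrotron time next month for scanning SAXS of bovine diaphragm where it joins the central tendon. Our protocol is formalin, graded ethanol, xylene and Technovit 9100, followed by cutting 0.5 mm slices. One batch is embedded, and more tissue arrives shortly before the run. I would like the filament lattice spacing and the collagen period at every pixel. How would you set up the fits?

Keep some of the new tissue in formalin alone for the collagen period. Technovit 9100 can abolish collagen's peaks while leaving both muscle reflections, an outcome you would not guess from tendon's strength or from ethanol-only samples.

1. Bring unprocessed tissue as a reference, and a piece removed after xylene to show where any signal is lost.
2. Multiply the reference (1,0) and (1,1) positions by about 1.4, giving starts around 0.25 and 0.43 nm⁻¹. Windows left at native positions would miss both.
3. Adjust the starts on summed equatorial sectors, then fit each pixel with a background and two loosely bounded Gaussians.
4. Confirm a position ratio close to √3 and scattering at right angles to the fibres. Quote d = 2π/q as a processed spacing.
5. Search summed tendon meridians for q = 2πn/D, taking D as 64–67 nm. Fit orders five and six only if they appear. A featureless profile does not imply missing or diseased collagen.

The shift is only a provisional estimate, so begin with a pilot scan at 0.5 mm.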